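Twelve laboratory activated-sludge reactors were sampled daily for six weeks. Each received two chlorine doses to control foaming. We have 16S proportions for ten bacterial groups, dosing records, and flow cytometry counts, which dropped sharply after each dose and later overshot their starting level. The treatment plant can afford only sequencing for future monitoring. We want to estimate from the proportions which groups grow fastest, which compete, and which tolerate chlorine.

We will first divide all cell counts by their overall mean and calculate the variance. If it approaches or exceeds 1, we will not rank groups by fitted growth rate.

Interpreting every coefficient of a log-ratio Lotka-Volterra model would overlook its assumption of constant load. Although load multiplies only the interaction term, large swings can leave growth estimates unrelated to those from absolute abundances. Interactions usually agree fairly well, and perturbation effects agree best.

That pattern rests on limited mouse evidence, and variances far above 1 are untested, so we will check it in sludge:

1. We will smooth proportions as (p + 0.001)/1.01 and choose the always-present group with the least variable Δlog p/Δt as reference.
2. We will regress daily log-ratio changes on preceding proportions and chlorine exposure, taking intercepts as growth.
3. We will multiply proportions by scaled counts, then regress daily log-abundance changes on preceding abundances and exposure.
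4. Both fits will use ridge penalties, tuned per parameter class by withholding whole reactors.
5. We will subtract the reference's coefficients from the absolute fit and correlate growth, interactions and chlorine effects separately between fits.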